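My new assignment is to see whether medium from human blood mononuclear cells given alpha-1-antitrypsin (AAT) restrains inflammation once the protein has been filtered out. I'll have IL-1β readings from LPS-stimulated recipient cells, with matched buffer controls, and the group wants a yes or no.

A quick "no" could mistake one preparation's failure for a fact about all AAT. Native Zemaira gives filtrate that lowers IL-1β release. After oxidation it doesn't, and Prolastin, recombinant and affinity-purified AAT show nothing detectable either. I suspect free Cys232, but something else sensitive to oxidation could explain this, so a thiol assay can't choose my reagent. Any alternative must earn its place beside Zemaira across several donors. I'll use native Zemaira, serum-free, at 4 mg/ml for 30 minutes, followed by 3 kDa filtration, and add a cell-free carryover control.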